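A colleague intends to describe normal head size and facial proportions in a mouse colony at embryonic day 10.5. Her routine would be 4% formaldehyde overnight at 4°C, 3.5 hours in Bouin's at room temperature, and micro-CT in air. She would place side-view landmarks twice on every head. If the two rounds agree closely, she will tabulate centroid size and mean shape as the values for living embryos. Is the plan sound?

Agreement between rounds shows that her landmarking is repeatable, but it cannot expose a change common to every head. This fixation can leave unossified heads about a quarter smaller in linear size and alter their proportions.

She should instead fix overnight at 4°C in phosphate-buffered saline containing 4% formaldehyde and 5% glutaraldehyde, then soak in iothalamate meglumine for 1 hour at room temperature. Scan surfaces are comparable and distortion is reduced, though she can still lose just under a tenth of linear size. Dropping to 1% glutaraldehyde can preserve size yet leave heads misshapen after an air scan.

Since findings vary from lab to lab, she needs her own baseline. She should photograph six to ten submerged embryos with a scale when fresh, after each fixation step and after scanning, judging size and shape separately.

Any heads already in Bouin's should be reported at fixed size. She may add centroid size divided by 0.735 as a rough fresh estimate, stating that factor. The table of living values should wait for her calibration.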